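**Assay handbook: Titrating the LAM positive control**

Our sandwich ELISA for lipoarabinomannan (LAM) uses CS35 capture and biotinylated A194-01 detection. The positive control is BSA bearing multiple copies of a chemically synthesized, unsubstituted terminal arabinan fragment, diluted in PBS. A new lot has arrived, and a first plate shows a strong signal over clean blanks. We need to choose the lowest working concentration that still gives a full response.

The control's arabinan is synthetic and unsubstituted. Mild base treatment helps culture-derived LAM, probably by removing succinate and other esters that cover its epitopes. This glycan has none to remove, so titrate it as usual.

1. Use the conjugate as supplied, because alkali would expose nothing and could damage the carrier.
2. Run duplicate twofold dilutions with blanks to define the baseline and plateau.
3. Include the previous lot to reveal any change in potency.
4. Select the lowest concentration reliably on the plateau, which conserves stock while giving a full response.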